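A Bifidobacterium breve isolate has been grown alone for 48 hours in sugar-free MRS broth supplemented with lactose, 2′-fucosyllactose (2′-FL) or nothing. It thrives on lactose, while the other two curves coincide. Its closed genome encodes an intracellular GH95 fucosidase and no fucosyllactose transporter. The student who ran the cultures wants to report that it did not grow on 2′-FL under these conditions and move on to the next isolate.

A medium can mask an ability that a strain possesses, as when clostridia look negative in Reinforced Clostridial Medium yet consume 2′-FL in yeast-Casitone medium. That possibility normally calls for a second medium and a residual sugar measurement.

Growth, however, requires cleavage, and cleavage requires contact. Either the enzyme must go out or the sugar must come in. This isolate keeps its GH95 inside and lacks the transporter, so neither route exists. It follows that coinciding curves are expected and do not suggest masking. The student can report the observation as planned, without trying further media.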